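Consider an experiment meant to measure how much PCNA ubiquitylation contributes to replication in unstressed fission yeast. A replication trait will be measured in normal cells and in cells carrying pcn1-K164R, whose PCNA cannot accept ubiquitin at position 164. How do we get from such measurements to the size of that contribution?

Start with what each mutation changes, expressing every defect relative to wild type.

Let U be the defect from losing Rad18-dependent PCNA ubiquitylation. K164R also blocks other modifications and replaces an amino acid, so its defect is K = U + X, where X collects those additional consequences. Taking K as U assumes that X is zero. That fails for bulk replication and DNA-bound Polε in unstressed fission yeast, since K164R reduces both and deleting the ligase Rad18 reduces neither.

The deletion gives R = U + Y, where Y covers any other Rad18 functions. In a simple additive description, the double mutant loses ubiquitylation only once, giving D = U + X + Y.

Hence D − K = Y. If D equals K in an assay able to register a larger defect, Y is zero and R estimates U. The remainder, K − R, gives the size of X without identifying its source.

Different labs obtain different outcomes, so measure all four genotypes yourself in independent cultures. When D matches K, take the defect shared by R and K as your estimate.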